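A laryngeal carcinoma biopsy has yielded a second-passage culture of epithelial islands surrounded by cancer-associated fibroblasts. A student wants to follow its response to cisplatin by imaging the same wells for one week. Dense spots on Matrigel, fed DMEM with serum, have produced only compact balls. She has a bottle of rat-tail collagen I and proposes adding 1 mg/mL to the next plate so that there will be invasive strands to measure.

**What is likely to happen to her next plate?**

The fibroblasts will grip the collagen fibres and pull, typically ruining the gel after about five days. The tumoroids may then look smaller, which she could mistake for cisplatin sensitivity. Using less collagen is unreliable, because no safe concentration has been identified.

**How can she get invasive strands that remain measurable?**

She should keep the matrix as plain Matrigel, at 4 mg/mL, and change what she feeds. Half of the feed should be complete Endothelial Cell Growth Medium 2, which provides EGF, FGF2, IGF1 and VEGF. The other half should be centrifuged, filtered medium from nearly confluent cancer-associated fibroblasts. She can set 30 µL of gel per well of a 96-well plate for two hours, then spot 5,000 cells on top.

**How will she know that it suits this biopsy?**

The approach rests on few patients, so she needs drug-free wells lasting the whole week. They should develop irregular outlines, show no gel retraction, and retain both E-cadherin-positive tumour cells and fibroblasts positive only for vimentin.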